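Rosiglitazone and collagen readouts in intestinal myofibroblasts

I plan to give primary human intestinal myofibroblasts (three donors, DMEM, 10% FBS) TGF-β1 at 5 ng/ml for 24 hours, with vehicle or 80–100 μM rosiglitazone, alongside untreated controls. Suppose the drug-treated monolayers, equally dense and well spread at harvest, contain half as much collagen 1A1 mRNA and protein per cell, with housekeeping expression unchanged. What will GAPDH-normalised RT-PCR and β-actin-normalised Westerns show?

Both methods measure collagen relative to a reference in the same sample. RT-PCR compares COL1A1 transcripts with GAPDH transcripts, and the Western compares the collagen band with β-actin. This corrects for the amount of material analysed, so when the references are constant per cell, the ratios follow collagen per cell.

At 80–100 μM, it is reasonable to wonder whether rosiglitazone lowers collagen simply by injuring the cells. Injury sufficient to halve collagen over 24 hours would usually show as rounding, detachment, a thinner monolayer or falling housekeeping expression. Here the monolayers are equally dense and well spread, and housekeeping expression is unchanged, so toxicity is an unlikely explanation. Cell loss alone would also remove collagen and reference together, leaving their ratio much the same.

Both assays will therefore show roughly a 50% reduction with rosiglitazone compared with TGF-β1 plus vehicle. By quantitative RT-PCR, COL1A1 will cross the threshold about one cycle later after GAPDH correction, assuming near-perfect amplification efficiency, giving a relative expression of about 0.5. On Westerns exposed within the linear range, the collagen 1A1 band will be about half as intense, with matching β-actin bands, again giving about 0.5.

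Express each donor's result against its own TGF-β1 plus vehicle control, then summarise across the three donors. The untreated wells will show how much of the TGF-β1 induction that halving removes.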